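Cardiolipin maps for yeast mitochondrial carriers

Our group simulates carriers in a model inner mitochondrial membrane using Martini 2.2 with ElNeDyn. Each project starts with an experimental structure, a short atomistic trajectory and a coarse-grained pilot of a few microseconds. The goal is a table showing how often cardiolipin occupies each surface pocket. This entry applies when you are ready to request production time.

1. List bulky residues around each pocket, particularly aromatics. The elastic network holds only the backbone, so these can rotate outward unnoticed, even in agreeing replicas.
2. Plot each residue's tip-to-core distance against its value in the mapped structure. A lasting shift toward lipid means the pocket has changed shape.
3. Consult experimental structures and the atomistic trajectory. Correct only departing residues that consistently face inward there, because real mobility belongs in the model.
4. Add a harmonic restraint on that internal distance, which leaves the carrier free to tilt. Center it on the reference and begin with k ≈ RT/σ², where σ is the atomistic standard deviation. Adjust for orientation alone, since tuning to occupancy presupposes the answer.
5. Restart from the correct pose and **leave the restraint on throughout production**. Otherwise the residue can escape again.
6. Verify the orientation and tabulate restrained and unrestrained occupancies. Remote pockets should barely change, since the correction is local.

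The evidence comes from cholesterol binding in one transporter family, so let your pilot determine whether a carrier needs any correction.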